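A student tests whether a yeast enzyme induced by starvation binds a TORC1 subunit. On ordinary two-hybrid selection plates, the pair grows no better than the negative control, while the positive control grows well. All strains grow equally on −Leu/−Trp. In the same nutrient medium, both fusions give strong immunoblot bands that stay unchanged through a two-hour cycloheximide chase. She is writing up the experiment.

**When would ordinary plates conceal binding through protein turnover?** They can do so when their nutrients trigger rapid proteasomal destruction of a partner. MG-132 in the agar, with SDS for uptake, then protects that partner while permitting growth.

**Does that apply here?** It does not. Both fusions persist in fed cells after translation stops, so neither is being cleared quickly. Induction by starvation does not itself imply instability.

**What should she report?** She should score her existing plates as usual and state that this assay detected no interaction. No inhibitor is needed.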